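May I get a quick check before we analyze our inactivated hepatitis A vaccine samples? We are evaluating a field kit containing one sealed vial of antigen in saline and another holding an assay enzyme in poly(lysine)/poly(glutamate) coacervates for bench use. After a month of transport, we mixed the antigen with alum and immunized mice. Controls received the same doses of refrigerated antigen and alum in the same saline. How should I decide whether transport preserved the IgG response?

Use a standard noninferiority comparison. Antigen recovered from these coacervates and given with alum would be expected to raise less IgG, perhaps through epitope masking or competition for alum by leftover polypeptides. Your coacervates stayed in a separate vial, so none of that material reached the injections.

Fix your acceptable margin before looking at the results, then titrate each serum against reference antigen. Calculate the transported-minus-refrigerated difference in mean log titer and its confidence interval, and back-transform both. Declare the response preserved if the ratio's lower limit exceeds your margin.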